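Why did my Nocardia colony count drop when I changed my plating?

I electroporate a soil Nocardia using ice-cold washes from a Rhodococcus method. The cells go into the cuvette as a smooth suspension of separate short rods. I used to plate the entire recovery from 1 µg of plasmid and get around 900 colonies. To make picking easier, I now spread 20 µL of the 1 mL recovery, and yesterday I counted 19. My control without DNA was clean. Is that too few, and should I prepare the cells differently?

Your cells are performing as well as before. Correct for the amount you spread by using efficiency = colonies ÷ (µg DNA × fraction plated).

You plated 20 µL out of 1,000 µL, which is a fraction of 0.02. That gives 19 ÷ (1 × 0.02) = 950 transformants per µg, compared with your earlier 900. Sampling noise on a count of 19 is nearly a quarter of its value, so the difference means nothing.

There is a situation in which I would question the preparation. Some Nocardia aggregate heavily during cold washing and then yield very few transformants, and washing at room temperature is the first thing to try for them. You describe separate rods in a smooth suspension, however, and your yield is healthy. There is no aggregation for warmer washes to relieve, so carry on with your cold method.

Next time, spread 100 µL, which should give roughly 90 well-spaced colonies and a more precise estimate. Keep running the negative control, and confirm the clones you pick by PCR.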